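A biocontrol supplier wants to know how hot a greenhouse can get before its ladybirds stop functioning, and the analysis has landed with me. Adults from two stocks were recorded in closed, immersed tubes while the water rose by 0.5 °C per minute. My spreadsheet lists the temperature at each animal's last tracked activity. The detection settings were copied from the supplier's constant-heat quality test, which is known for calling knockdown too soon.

A last-activity endpoint depends on just one detection, however long the stillness before it. A speck drifting past four minutes after a ladybird's true final movement would therefore add 2 °C here. Settings from constant heat may let such artifacts through as the water warms, probably outweighing the missed twitches that make the quality test early. I could end up promising more tolerance than these animals have.

I'll ask for dead ladybirds to be recorded over the complete ramp and take the noise threshold from them. After grouping activity into 15-second bins, I'll subtract that threshold and zero anything negative. Isolated signals beyond the main collapse in activity will be checked on screen.

Since the upward tendency is thinly documented, I'll also time a sample from each stock myself. Tracker minus manual temperatures will show the direction and size of the bias, and whether the stocks share it. I'll add final midline crossings and total distance as supporting measures. For now, the supplier gets a provisional ranking and a warning that the temperatures may be overstated.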